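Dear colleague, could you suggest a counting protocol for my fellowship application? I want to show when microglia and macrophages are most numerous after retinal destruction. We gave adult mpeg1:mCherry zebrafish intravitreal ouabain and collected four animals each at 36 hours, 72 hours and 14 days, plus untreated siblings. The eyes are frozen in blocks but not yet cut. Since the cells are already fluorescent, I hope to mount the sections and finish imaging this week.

A quick fluorescence count would flatten your early response and could put the peak on the wrong day. Many apparent macrophages show no mCherry during the first three days, whereas mpeg1 reporters cover leukocytes well in untreated retina and by two weeks. Allow time for this plan.

1. Cut serial 5 µm sections and label three or four non-adjacent ones per animal with anti-L-plastin, a green secondary and DAPI.
2. Outline the tissue between the bases of the outer nuclear and ganglion cell layers. Where the latter has gone, follow the edge of dense DAPI.
3. With the red channel hidden, mark all intact nuclei enclosed by L-plastin. Express them per 100 µm along the outer boundary, and locate your peak from these values.
4. Reveal the red channel and calculate 1 − (double-positive / L-plastin-positive) at each age of lesion. The gap is poorly quantified, so do not borrow a correction factor.
5. At every collection time, examine intervening sections with Mpx for neutrophils and H&E for macrophage morphology. If neutrophils are common, deduct their density.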